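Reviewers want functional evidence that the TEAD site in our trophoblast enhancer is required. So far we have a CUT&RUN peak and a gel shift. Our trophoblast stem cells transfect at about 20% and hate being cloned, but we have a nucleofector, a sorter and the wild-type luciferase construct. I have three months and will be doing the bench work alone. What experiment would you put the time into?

I'd disrupt the endogenous site with Cas9 RNP and assay the pool, which needs no cell cloning.

1. Choose two guides cutting within the motif, used separately, plus a nearby control guide and a pair deleting the enhancer.
2. Nucleofect about 200,000 cells with 40 pmol Cas9 and 100 pmol guide, using fluorescent tracrRNA to sort the next day.
3. After five to seven days, measure target expression by qPCR and editing by amplicon sequencing. Aim for over 70% motif disruption in three independent experiments.

Alongside, compare wild-type and motif-mutant luciferase, normalised to Renilla. Your 20% transfection is enough, and this three-week job is your fallback. If editing is partial, sequence the site from TEAD ChIP and input DNA, since depletion of edited alleles shows that binding needs the motif.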